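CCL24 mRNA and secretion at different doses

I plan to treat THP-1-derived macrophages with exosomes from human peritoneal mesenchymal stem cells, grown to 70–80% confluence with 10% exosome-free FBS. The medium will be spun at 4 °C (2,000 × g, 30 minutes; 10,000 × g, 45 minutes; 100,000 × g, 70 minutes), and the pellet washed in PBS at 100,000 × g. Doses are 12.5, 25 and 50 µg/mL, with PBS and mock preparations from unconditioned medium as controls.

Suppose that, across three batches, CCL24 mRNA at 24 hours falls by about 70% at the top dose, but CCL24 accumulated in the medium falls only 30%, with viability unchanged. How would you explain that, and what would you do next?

I first need to ask what each measurement covers. The mRNA is a snapshot at 24 hours, whereas the medium holds everything secreted since the last change, less whatever was degraded or taken up. Exosomes need time to act, existing transcripts need time to decay, and protein already made will still be released. As a rough illustration, if secretion were normal for 12 hours and then ran at 30% for another 12, the total would be down only 35%. A steady decline to 30% over the day gives the same figure, close to what I would be trying to explain.

Could the exosomes themselves bring in CCL24 and mask a larger fall? The unconditioned mock would not reveal that, since it contains nothing from the stem cells. However, the preparation would have to supply about 40% of the control concentration to explain the whole gap. That seems unlikely for a washed pellet, and assaying the top dose in cell-free medium would settle it. I also wonder about a shifting reference gene, but it would need to rise more than twofold to turn a true 30% fall into an apparent 70%, which is unlikely at matched RNA input and would show in the raw Ct values.

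I would therefore read this as real suppression of CCL24 expression, with accumulated protein lagging behind, and I see no need to invoke altered translation or secretion. Next I would measure mRNA and protein at about 4, 8, 12, 24 and 48 hours across the doses. In parallel wells I would wash at 24 hours, add fresh medium with the same treatments, and collect for four to six hours, normalising to cell number. I expect secretion in that window to be down by something nearer 70%. Only if it remained near 30% would I investigate translation or release of stored protein.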